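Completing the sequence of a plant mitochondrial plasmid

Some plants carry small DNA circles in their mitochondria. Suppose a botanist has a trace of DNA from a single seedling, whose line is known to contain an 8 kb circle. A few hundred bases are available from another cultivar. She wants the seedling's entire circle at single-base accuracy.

A sequence obtained hastily with outward-facing primers would include about 50 bases dictated by the other cultivar. She should instead use PrimeSTAR GXL with nonoverlapping primers facing inward across about 130 bp. Surprisingly, the short product leaves room for efficient amplification of the complete circle plus that overlap, which contains each binding site internally.

She then sequences the gel-purified long band, merges its ends and calls each site from reads running beyond that primer's 5′ end. Recovery of differences there is predicted rather than demonstrated, and a separate PCR across the region can check it.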